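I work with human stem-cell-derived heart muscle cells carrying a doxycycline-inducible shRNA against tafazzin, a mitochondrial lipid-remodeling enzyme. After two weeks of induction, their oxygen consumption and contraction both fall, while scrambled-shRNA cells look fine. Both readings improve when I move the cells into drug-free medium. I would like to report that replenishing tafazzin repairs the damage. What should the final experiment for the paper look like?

Make it an add-back experiment with doxycycline still in the medium. Your medium change lets tafazzin return, but it also lifts a brake on mitochondrial protein synthesis. Cells with faulty mitochondrial membranes may feel that brake when scrambled controls do not, so even a clear cell line × washout interaction fits either explanation.

Introduce silent changes into the tafazzin cDNA so that the shRNA misses it, and titrate delivery until protein levels resemble those of uninduced cells. Too much could cause its own injury. Once the defect appears, randomly assign wells to this construct or empty vector at the same doxycycline concentration, repeating across independent differentiations. Keep washout wells for comparison, and give healthy cells the construct to check toxicity. Blot for tafazzin whenever you measure function.

Recovery on the drug supports your claim. Recovery only after washout, especially while tafazzin is still low, points toward drug relief, provided the construct was delivered properly.

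This concern rests on limited mouse evidence, and findings vary between laboratories. See whether it applies by exposing tafazzin knockout and parental cells to your dose.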